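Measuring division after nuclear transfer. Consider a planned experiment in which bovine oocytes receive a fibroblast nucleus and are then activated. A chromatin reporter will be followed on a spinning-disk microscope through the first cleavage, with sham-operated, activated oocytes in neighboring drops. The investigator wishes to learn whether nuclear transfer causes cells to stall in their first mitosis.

A design in which every cell is filmed can reveal only how cells behave while being filmed. Neighboring controls correct for the stress of observation if it affects both groups equally, but the design does not test that assumption.

The danger is known from mouse germinal-vesicle oocytes fused with a metaphase II spindle-chromosome complex. Under confocal time-lapse imaging most never begin anaphase, whereas without imaging the arrest does not occur. Its extension to bovine nuclear transfer remains unsettled, so the sensible starting point is a direct check.

Inject the reporter into all cells, then divide each group between the microscope and the incubator. Score cleavage in the four resulting sets at the same time after activation, and stain the DNA afterward to distinguish division from fragmentation. Repeat over several batches. The incubator sets are especially important if the filmed shams cleave poorly.

Read the unfilmed comparison first. Assign to nuclear transfer the deficit that persists there, and describe any stall confined to the movies as a failure under live imaging.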